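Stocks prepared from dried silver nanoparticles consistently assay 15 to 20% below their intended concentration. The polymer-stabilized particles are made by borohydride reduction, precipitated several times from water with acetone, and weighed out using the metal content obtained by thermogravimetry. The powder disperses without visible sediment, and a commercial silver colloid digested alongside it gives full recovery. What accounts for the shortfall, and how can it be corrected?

Most likely, your TGA residue contains sodium borate as well as silver. Borohydride leaves borates that are poorly soluble in acetone, so they precipitate with the particles each time and then survive heating. Polymer char can add to the residue, especially under nitrogen. Either makes you weigh out too little powder.

The commercial colloid's recovery and the lack of sediment argue against assay or settling losses, so I'd trust the digestion and proceed as follows:

1. Assay the powder directly. Digest three portions of about 5 mg in nitric acid, avoiding chloride, and use your usual silver assay. A result 15 to 20% below the TGA value confirms that the residue overstates the silver.

2. Distinguish salt from char. Run TGA in air to about 700 °C and hold to constant mass. A lower residue than under nitrogen indicates char, while substantial sodium and boron in the digest indicate borate. Use plastic digestion vessels, since borosilicate glass contributes both. For a cheaper check, soak the residue in a little warm water, which sodium borate turns alkaline.

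3. Correct the stocks. Weigh by the assayed silver fraction, which should mean about 18 to 25% more powder. Measure each batch because carryover varies. Existing stocks can simply be relabeled with their measured concentrations, and earlier results recalculated.

4. Remove the salt if it matters to your application. Dialyze against water for a day with several changes, or use four or five rounds of centrifugal ultrafiltration at about 10 kDa before drying. Further acetone precipitations will do little.

If the powder assay instead agrees with TGA, look at stock preparation. The polymer may absorb water during storage, so weigh freshly dried powder and keep all figures on the same moisture basis. Then digest an entire small stock in its own container, which will recover any silver lost to the walls.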